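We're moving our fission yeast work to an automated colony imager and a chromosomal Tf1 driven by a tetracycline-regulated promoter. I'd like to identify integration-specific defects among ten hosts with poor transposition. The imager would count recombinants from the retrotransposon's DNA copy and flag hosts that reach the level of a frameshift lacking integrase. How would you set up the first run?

Include an integrase active-site mutant beside wild type and the frameshift, using one reporter and at least three independent isolates each. With plasmid-expressed Tf1, stable dead integrase retains about two-thirds of recombination and the frameshift about half. Should your chromosomal system behave similarly, the imager would flag hosts too generously.

Verify background transposition for both mutants and normal integrase for the active-site version. Count recombinants per viable cell after liquid induction, and immunoblot every candidate for integrase and the structural protein Gag. Use the active-site baseline if it is reproducibly higher.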